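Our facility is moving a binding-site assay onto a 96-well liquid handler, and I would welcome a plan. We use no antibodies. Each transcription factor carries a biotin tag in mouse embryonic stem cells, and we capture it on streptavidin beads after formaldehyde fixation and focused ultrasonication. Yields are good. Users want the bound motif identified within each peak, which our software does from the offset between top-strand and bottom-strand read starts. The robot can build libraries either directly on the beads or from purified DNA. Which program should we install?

Install the purified-DNA program, and make sure it adds adapters by ligation. Streptavidin capture has the same geometry as antibody ChIP. Each specifically recovered fragment contains the crosslink, leaving its top-strand 5′ end to the left and its bottom-strand end to the right. Your software depends on that arrangement.

If the on-bead program uses Tn5, it may look like a way to trim closer to the factor. In practice, tagmentation can leave ends from either strand on either side. The likely reason is that Tn5 holds severed pieces together, letting DNA without the crosslink survive washing. Longer molecules also tend to be favored, spreading signal over hundreds of bases. Neither more enzyme nor a 9 bp duplication correction is a dependable remedy.

Set up the run in this order.

1. Tune the ultrasonicator to give short fragments evenly across the plate, since those breaks determine resolution.
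2. After capture and washing, reverse the crosslinks to release the DNA, and purify it.
3. Program end repair, A-tailing, adapter ligation with T4 DNA ligase and index PCR.
4. Confirm that automated cleanup removes adapter dimers and keeps short inserts. Use a gel if it cannot, and measure inserts by paired-end sequencing.
5. Profile each strand at strong, isolated motifs over both 200 bp and 2 kb. Look for two broad lobes, up to about one insert length apart.
6. Subtract background, add top-strand ends left of the motif to bottom-strand ends right of it, and divide by all ends in the window. Aim for nearly 1, as 0.5 means fully mixed.
7. Measure the lobe distance d, move both strands inward by d/2, smooth and call summits.
8. Derive a tolerance from motif distances and replicates, and label closer candidates unresolved.

The evidence comes from few factors, so validate a few wells before running full plates. Tagmentation remains reasonable for users who only need enriched regions.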